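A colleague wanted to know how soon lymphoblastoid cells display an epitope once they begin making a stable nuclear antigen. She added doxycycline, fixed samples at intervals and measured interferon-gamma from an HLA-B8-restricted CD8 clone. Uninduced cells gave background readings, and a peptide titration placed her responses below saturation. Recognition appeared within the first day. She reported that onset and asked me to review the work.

Such curves arise as newly expressed antigen is processed and carried to the surface. When a class II epitope draws slowly on accumulated nuclear protein, induction can add days, and measuring replenishment calls for stripping established presenters at pH 3.1 for 20 minutes on ice and reculturing them. Her clone, however, sees a class I epitope, supplied mainly by recent synthesis, so no large pool must build first. Induction directly answers her question about onset. She should report the interval between the last negative and first positive samples, as planned.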